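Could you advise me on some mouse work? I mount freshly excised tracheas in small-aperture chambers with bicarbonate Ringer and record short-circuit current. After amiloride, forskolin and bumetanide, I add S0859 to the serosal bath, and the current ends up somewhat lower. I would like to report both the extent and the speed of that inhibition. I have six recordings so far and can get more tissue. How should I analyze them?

First find out whether an opposing current hides the start of the fall. S0859 can evoke a short-lived increase, so a fit from the moment of dosing tends to understate early inhibition. In human bronchial cultures this increase persists without CFTR activity and is sensitive to CaCCinh-A01, suggesting calcium-activated chloride channels. Its identity is unproven, and mouse tissue needs its own checks.

1. Run your sequence on matched tracheas with CFTRinh-172 added before forskolin, including a vehicle control for S0859. Record how long any increase lasts and where current settles.

2. If it settles below baseline, do not subtract this trace, because you would remove real inhibition. Be prepared for that outcome in mouse trachea.

3. Use apical CaCCinh-A01 only if it abolishes the increase while preserving cAMP-stimulated current. In your tissue it can block the cAMP response, and a transient can persist at 30 µM, so you will probably omit it.

4. Fit only the data after the transient, using I(t) = plateau + A·exp(−t/τ), and confirm that τ holds with a later start. Call τ apparent, since it includes drug access.

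If little decline remains by then, report the extent of inhibition alone.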